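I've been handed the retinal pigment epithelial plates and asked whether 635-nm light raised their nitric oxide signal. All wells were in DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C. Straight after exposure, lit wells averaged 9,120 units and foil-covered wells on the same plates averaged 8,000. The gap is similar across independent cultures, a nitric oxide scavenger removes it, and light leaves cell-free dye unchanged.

Can I take this comparison at face value? I would hesitate if moving into clear buffer had left the cells without fuel, which can erase the light response, or given them succinate, which can reverse it. But both groups had 8 mM pyruvate throughout exposure, so that concern doesn't apply and I have no buffer to fix.

The ordinary calculation stands: 100 × (9,120 − 8,000)/8,000 = 14%. I'll report that light raised the signal by 14% under these conditions, with raw values and a confidence interval across cultures.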